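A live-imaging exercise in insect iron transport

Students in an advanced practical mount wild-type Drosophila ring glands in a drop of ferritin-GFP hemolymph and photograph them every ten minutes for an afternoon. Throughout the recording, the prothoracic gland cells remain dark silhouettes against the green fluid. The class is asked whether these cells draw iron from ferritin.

The recording cannot decide this. Ferritin packs roughly a thousand iron atoms per tag, and the tag itself may impede entry, so cells that use ferritin could stay dark.

Switch to AGBE-knockdown glands, which are iron-starved but transport vesicles normally, and give them untagged hemolymph for one to two days. Arriving iron dims their red heme-precursor fluorescence and lowers Alas expression relative to plain medium. Credit ferritin, provisionally, only if donors must be iron-fed, removing transferrin preserves the effect, and free iron fails to copy it.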